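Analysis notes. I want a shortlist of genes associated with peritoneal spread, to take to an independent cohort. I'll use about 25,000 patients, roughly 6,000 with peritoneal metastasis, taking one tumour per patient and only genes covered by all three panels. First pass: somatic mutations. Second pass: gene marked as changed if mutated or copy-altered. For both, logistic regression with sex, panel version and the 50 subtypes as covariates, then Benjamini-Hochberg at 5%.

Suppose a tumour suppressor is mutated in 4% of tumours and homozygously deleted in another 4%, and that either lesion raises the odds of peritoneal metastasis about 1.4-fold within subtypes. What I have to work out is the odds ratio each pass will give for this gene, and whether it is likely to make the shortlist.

Merging the calls could simply recount the same tumours if mutations and deletions largely coincided. However, a homozygous deletion generally leaves nothing to mutate, so these should be nearly separate groups. Your flag also counts each patient only once, so the second pass really does increase carriers from about 1,000 to 2,000.

The mutation-only coding has a side effect, which is to put deleted tumours in the reference group. They make up only 4 of every 96 there, raising its odds by roughly 1.7%, so the dilution is slight.

The copy-number label could dilute things more if it admitted common single-copy losses with no effect. Standard panel calls of deep deletion and amplification avoid this, and amplification of a tumour suppressor should be rare.

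Expect an odds ratio of about 1.38 in the first pass and 1.40 in the second. Rough standard errors on the log scale are 0.07–0.08 and 0.05–0.06, allowing for subtype adjustment, giving z values near 4 and 6. Across a few hundred genes at 5% FDR, the gene will probably make the first shortlist and almost certainly the second. The passes share data, so confirmation must come from your independent cohort.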